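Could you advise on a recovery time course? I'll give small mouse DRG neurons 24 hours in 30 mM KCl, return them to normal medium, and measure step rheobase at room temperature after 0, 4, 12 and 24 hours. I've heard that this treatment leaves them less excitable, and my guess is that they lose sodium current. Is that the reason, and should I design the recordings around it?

Sodium current does fall and is probably responsible, though extra leak or potassium conductance may contribute. Whichever it is, step rheobase usually shifts too little to chart recovery.

Give every cell 1 s ramps and steps from −60 mV, in 10 pA increments up to 1 nA. Report the fraction firing only to steps, initially about half of treated cells. Compare ramp rheobase with those cells scored as 1 nA, then without them. Count spikes at one through four times step rheobase.

The ramp rise reverses within a day, so keep your four time points, each with matched controls.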